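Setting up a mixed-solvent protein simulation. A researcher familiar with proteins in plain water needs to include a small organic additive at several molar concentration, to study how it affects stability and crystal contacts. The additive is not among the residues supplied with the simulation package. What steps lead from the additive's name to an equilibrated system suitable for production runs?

Parameterize the additive to match your protein force field, and validate it in water before adding protein, because small interaction errors matter at molar concentrations.

1. Get the structure from PubChem and choose the protonation state for your pH.
2. Look for published parameters tested in concentrated solution, ideally against Kirkwood-Buff data. Otherwise, use CGenFF for CHARMM, GAFF2 with AM1-BCC charges for Amber, or tabulated OPLS-AA or LigParGen for OPLS. LigParGen calculates its own charges, which often work but appear too strong for urea, so compare them with the tabulated ones if your additive hydrogen bonds strongly.
3. Simulate the mixture for 50 to 100 ns with your intended water model. Compare density, diffusion and, if available, activity data with experiment. Excessive clustering, or high density with slow diffusion, calls for another model or revised charges.
4. Allow 0.602 molecules per nm³ of solvent per mol/L, so 4 M in 500 nm³ needs about 1,200.
5. Insert the additive around the protein with Packmol or gmx insert-molecules, leaving 1.5 to 2 nm of padding, then add water and ions.
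6. Minimize, run 0.5 ns NVT and 5 to 10 ns NPT with the protein restrained, then release gradually.
7. Equilibrate for roughly 100 ns, until additive counts near the protein level off. Check the concentration far from the protein and adjust if needed.

Run at least three independently packed replicas with matching water-only controls. For crystal contacts, use a lattice supercell for packing stability, or umbrella sampling of a contact pair for binding strength.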